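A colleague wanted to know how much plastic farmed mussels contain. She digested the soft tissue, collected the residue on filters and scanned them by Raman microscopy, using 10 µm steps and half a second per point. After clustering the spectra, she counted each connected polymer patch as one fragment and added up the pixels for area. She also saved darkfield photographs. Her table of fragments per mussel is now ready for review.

The table probably reads low. Short exposures give weak spectra, especially at edges, so clustering leaves rims and entire fragments unassigned. Perhaps half the fragments and two thirds of the area could be missing.

She should take number and size from the photographs, provided the fragments lie apart and the smallest covers more than about 50 pixels. After a light blur, she should threshold each pixel against its Gaussian-weighted local mean minus a constant, starting with windows of 49 pixels for large objects and 9 for small ones. These settings need tuning against several hand-marked images, with misses and false detections checked separately.

Each object then needs one spectrum of about 20 s near its centre, well inside the material. Only those matching a library polymer enter the count and the summed optical area.

Findings differ between laboratories, so the rough losses above cannot serve as correction factors. She can measure her own recovery by overlaying a map on its photograph and dividing mapped area by confirmed optical area.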